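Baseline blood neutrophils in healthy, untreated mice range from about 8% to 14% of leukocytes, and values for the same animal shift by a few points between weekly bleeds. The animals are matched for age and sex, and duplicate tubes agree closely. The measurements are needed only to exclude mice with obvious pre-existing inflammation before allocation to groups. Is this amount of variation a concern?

No, that is normal. Neutrophils at 8% to 14% of leukocytes are well within the usual range for healthy mice, and shifts of a few points between weeks are expected. Your duplicates agree, so you are mostly seeing ordinary variation from time of day, handling and changes in lymphocyte numbers, which move the percentage even when neutrophils are steady.

For screening, one bleed shortly before allocation is enough. Set the exclusion rule in advance and aim it at clear outliers. With your baseline, a reasonable working threshold would be above about 25%, confirmed on a repeat sample a few days later. Also exclude mice with weight loss, wounds, dermatitis or other signs of illness. In group-housed males, check the rump and tail for bites, which are a common reason for a high count.

Keep the bleeding site and time of day consistent, and allow about a week of acclimatization after shipping. None of the values you describe would justify excluding an animal, so go ahead and randomize, spreading treatments across cages.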